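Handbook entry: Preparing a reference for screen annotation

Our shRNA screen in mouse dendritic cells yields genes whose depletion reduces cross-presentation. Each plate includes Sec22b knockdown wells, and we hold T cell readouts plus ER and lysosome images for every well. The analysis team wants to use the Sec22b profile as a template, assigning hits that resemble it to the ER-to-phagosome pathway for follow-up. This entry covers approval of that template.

1. Stain reference wells for Sec22b, insulin-regulated aminopeptidase (IRAP) and syntaxin 6. The hairpin can remove nearly all storage endosomes while our routine images stay normal. IRAP deficiency independently hastens phagosome maturation and compromises cross-presentation, so endosomal hits could inherit a false ER label.
2. Plot both markers' mean intensities against Sec22b, cell by cell, from unsaturated confocal stacks of ten or more planes. Image non-targeting wells identically. This is the deciding check, because well averages blur the most depleted cells.
3. Withhold the pathway label if both markers drop as Sec22b drops. The template may then combine two defects in unknown proportions. If both are preserved, this mixture is unlikely.
4. For a doubtful template and its matching hits, assay isolated phagosomes. Calnexin reports ER delivery, whereas LAMP1, Rab7 and antigen loss report maturation.
5. Require rescue with resistant Sec22b, or confirmation by knockout, before approval. Support for endosome loss is limited to one hairpin with suspected off-target activity, and its contribution to the presentation defect is unsettled.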